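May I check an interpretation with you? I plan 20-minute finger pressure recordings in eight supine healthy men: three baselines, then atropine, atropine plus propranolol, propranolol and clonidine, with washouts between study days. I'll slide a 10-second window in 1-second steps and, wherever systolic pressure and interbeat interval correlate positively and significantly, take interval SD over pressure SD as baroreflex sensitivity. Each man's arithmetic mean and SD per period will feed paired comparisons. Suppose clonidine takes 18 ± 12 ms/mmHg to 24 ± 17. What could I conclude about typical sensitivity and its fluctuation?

An arithmetic mean and SD describe typical value and fluctuation best when observations are roughly symmetric and their spread is independent of their level. These window estimates are unlikely to have either property. Each is a positive ratio whose denominator, pressure SD over about ten beats, can be very small. Occasional large values then produce a long right tail, which the correlation criterion does not remove.

Taking the quoted SDs as within-recording spreads, the distortion is substantial. Both are about two thirds of the mean, so two SDs below the mean would be an impossible negative sensitivity. Under a rough log-normal approximation, 18 ± 12 corresponds to a median of 15 ms/mmHg, and 24 ± 17 to about 19.6. The means overstate typical values by around a fifth.

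Spread also scales with level. Multiplying every baseline estimate by 4/3 would give 24 ± 16, almost exactly the clonidine result. The coefficient of variation moves only from 0.67 to 0.71, and the implied geometric SD from about 1.8 to 1.9.

The likeliest reading is therefore that typical sensitivity rises by roughly 30%, from about 15 to 20 ms/mmHg, with essentially unchanged relative fluctuation. The larger SD is not evidence of a separate effect on baroreflex variability. The window estimates should be log-transformed, their distributions checked, and each man's period summarised by its geometric mean and geometric SD. Paired comparisons on the log scale would then establish whether the rise is consistent across the eight men.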